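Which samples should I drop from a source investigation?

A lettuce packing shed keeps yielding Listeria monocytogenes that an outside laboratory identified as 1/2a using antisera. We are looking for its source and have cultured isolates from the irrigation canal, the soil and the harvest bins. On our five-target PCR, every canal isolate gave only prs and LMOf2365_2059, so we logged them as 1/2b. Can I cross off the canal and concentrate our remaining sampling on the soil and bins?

Keep the canal on your list. Some waterborne 1/2a strains have lost lmo0737 and gained LMOf2365_2059, producing exactly your bands. So does a 4b clone, sequence type 782, that is missing LMOf2365_1900. Another PCR would find the same genes and leave the serotype unresolved. Sequence the canal and shed isolates, then compare them with each other and with serotyped references by core-genome multilocus sequence typing. Full O and H serology can also settle the serotype, although matching serotypes would not prove a source. Meanwhile, log the canal isolates as unconfirmed.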